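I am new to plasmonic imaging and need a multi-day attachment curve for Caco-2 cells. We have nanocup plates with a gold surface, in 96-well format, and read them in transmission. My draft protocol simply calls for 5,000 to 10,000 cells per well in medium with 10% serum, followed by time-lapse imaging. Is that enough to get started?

Add an adhesion layer and use 20,000 cells, because your range tends to give sparse signals. Only material hugging the gold is detected, and polyethyleneimine (PEI) should hold Caco-2 there better than serum alone, poly-L-lysine or collagen IV. Dispense 50 µL of sterile PEI at 100 µg/mL into all wells and allow two hours at 37°C. Follow with two sterile water rinses, since dissolved PEI is toxic, then measure your baseline in warm medium before seeding. Labs disagree about the advantage, so leave several wells bare and measure it yourself.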